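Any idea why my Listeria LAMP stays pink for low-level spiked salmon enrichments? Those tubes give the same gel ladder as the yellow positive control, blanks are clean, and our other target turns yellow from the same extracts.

Most likely your Listeria reaction is amplifying but making too little acid to turn the dye. A gel shows a convincing ladder with much less product than phenol red needs, so a late reaction can match the control and still be pink. Your other target shows that these extracts allow a colour change when amplification is strong.

First, extend the run to 45 and 60 minutes, including water and unspiked salmon controls. If the low spikes turn while the negatives stay pink, you may only need a later read time. Otherwise, try fresh primers at 1.6 µM FIP/BIP, 0.2 µM F3/B3 and 0.4 to 0.8 µM loop primers, and compare 61, 63 and 65 °C. Adding loop primers if you have none, or 40 mM guanidine hydrochloride, often speeds up a slow set.

Broth carryover may contribute, since Listeria enrichment media are well buffered and could mask a weak reaction while a strong one still turns. Pellet 1 mL, remove the fat and all the broth, wash in saline, and resuspend in 100 µL water. Heat at 95 to 100 °C for 10 minutes, spin, and use 2 µL per 25 µL reaction. If you use a kit, elute in water.

To separate these in one run, test a failing extract neat and diluted fivefold, alongside a few hundred copies of Listeria DNA in water and in unspiked extract. Better colour on dilution, or poorer colour in extract than in water, points to carryover. If both DNA controls struggle, work on the primers. If both turn promptly, you need more template, so enrich longer or add bead beating, as Listeria lyses reluctantly.

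If the colour stays marginal, switch to fluorescent LAMP in a buffered mix, where a melt curve also helps confirm the product. Meanwhile, don't score pink tubes as negative, and open tubes for gels well away from your setup bench.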